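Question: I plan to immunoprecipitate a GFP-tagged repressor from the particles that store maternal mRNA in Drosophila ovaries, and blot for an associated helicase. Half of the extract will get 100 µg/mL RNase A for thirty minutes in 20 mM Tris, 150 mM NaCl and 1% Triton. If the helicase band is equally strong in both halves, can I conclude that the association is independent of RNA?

Best answer: You are asking a dissolved reagent to destroy something inside a dense assembly. Such material can outlast a generous dose because its interior is hardly exposed. Chemists meet this when analysing coarse cellulose powders: some remains undissolved after an hour in strong sulfuric acid, probably because the acid soaks in slowly, and the glucose content reads low.

If your storage particles exclude RNase similarly, an uncut transcript would keep the helicase on the beads, and you would credit a protein contact. For ovaries that is only a suspicion. However, limited evidence from cultured cells shows that mRNA–protein particles can resist your dose at 150 mM NaCl and become sensitive in higher salt, apparently by loosening.

Before interpreting equal bands, adjust pairs of aliquots to 150, 450 and 600 mM NaCl, and digest one of each pair. Divide the helicase-to-repressor ratio in each digest by that in its undigested twin. A protected bridge should give a value near one at 150 mM that drops with salt. Values near one throughout would suggest a protein-mediated association, especially if another partner leaves in the same tubes.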